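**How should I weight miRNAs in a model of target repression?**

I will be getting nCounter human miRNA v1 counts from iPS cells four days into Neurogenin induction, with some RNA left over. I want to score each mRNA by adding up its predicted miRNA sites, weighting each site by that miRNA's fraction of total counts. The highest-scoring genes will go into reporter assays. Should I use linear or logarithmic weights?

**Best answer:** Settle the fractions first, because neither scale restores a missing miRNA. This kit is known to miss miR-124 in one iPS line early in Neurogenin induction, for unknown reasons. Estimates from qPCR put it near four-fifths of profiled miRNA in the neurons. At that level, your other weights would be about fivefold too large, and miR-124 sites would earn almost nothing.

Use the leftover RNA to run qPCR for miR-124 and any other expected miRNA with absent or background counts. Include controls without reverse transcriptase and at least two anchors that both platforms detect well, such as miR-302a and miR-96. Normalize counts to the positive controls and confirm that fold changes agree between platforms.

A workable estimate for each sample is anchor counts × 2^(anchor Cq − target Cq), averaged over anchors. It assumes near-doubling and comparable assay and probe responses. Because your shortlist depends on these weights, calibrate the target-to-anchor ratios with synthetic RNA standard curves.

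Recompute the fractions, mark the additions as qPCR-derived estimates, and choose reporter genes that score highly with each anchor alone.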